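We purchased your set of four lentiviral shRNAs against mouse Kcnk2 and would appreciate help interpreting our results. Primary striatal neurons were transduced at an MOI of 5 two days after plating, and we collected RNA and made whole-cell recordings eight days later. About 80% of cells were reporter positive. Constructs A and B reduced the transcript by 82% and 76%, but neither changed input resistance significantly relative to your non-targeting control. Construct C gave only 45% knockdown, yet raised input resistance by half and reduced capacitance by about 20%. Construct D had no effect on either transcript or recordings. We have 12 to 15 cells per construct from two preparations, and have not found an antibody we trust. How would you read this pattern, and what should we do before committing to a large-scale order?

Construct C's effect is most likely off-target or mildly toxic, since A and B give stronger knockdown without it, and lower capacitance suggests smaller cells. TREK-1 may contribute little at rest, or its protein may persist. At ten days in vitro, the current may also still be developing, which could make working hairpins look inactive.

Before ordering at scale, we suggest one more preparation:

- Measure TREK-1 current directly in control, A and B cells, using an activator such as ML335 or BL-1249, ideally at 32 to 35 °C. This avoids needing an antibody.
- If knockdown leaves that current intact, record again 12 to 14 days after transduction.
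- If controls have little current, try older cultures. The best age is uncertain, so keep spare coverslips and compare constructs once control properties level off.

If A and B both reduce the current, order both, even if input resistance is unchanged. We would drop C, and please send us D's lot number and qPCR data so we can investigate.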